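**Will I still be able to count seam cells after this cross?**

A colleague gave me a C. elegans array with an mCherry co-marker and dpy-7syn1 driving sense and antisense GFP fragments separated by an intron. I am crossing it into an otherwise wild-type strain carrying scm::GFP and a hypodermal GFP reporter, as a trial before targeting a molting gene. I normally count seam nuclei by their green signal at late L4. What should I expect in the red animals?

**Best answer:** Expect countable, bright seam nuclei and a much dimmer hypodermis. Although worm RNAi is systemic, this hairpin can act locally without a transport mutation, so predicting a dark seam could badly overestimate its reach. Stay with dpy-7syn1 for your molting gene, since the native promoter has some activity in dividing seam cells.

The evidence is limited, and other groups see spread with other drivers, so check your line. Set exposures for each tissue on non-red siblings and reuse them for carriers. If the seam dims, retest in sid-1 mutants to distinguish transport from leakage.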